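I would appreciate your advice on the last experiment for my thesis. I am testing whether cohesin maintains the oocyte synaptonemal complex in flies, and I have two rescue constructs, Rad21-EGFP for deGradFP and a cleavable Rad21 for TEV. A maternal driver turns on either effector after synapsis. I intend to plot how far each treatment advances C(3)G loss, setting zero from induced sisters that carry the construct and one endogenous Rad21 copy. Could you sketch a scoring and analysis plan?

An oocyte that loses some of its installed cohesin can shed its synaptonemal complex early, even with a wild-type allele present. This can follow either cleavage or degradation. Null heterozygotes escape because they assemble the complex entirely from subunits that last. Your proposed zero may therefore lie about halfway to the full phenotype, and agreement between your two methods would not expose the error, since both would share it.

I suggest the following plan.

1. **Reset the zero.** For each construct, breed from a parent heterozygous for the driver. Daughters that lack it keep all their Rad21 and provide the baseline for induced daughters of the same Rad21 genotype. This is the essential change.
2. **Plot two levels of loss.** Induced females relying wholly on the construct represent full removal. Those with an endogenous copy represent partial removal and get their own column.
3. **Exclude other causes.** Drive each effector in flies with purely wild-type Rad21 to assess toxicity. Assess dosage in null/+ flies without induction. Verify that both agree with the driverless females and that initial assembly is normal throughout.
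4. **Fix the endpoint.** Determine stage from the size of each chamber's equatorial section. Call disassembly complete once C(3)G fills the nucleoplasm and chromatin retains only dots, which allows for persistent centromeric signal.
5. **Allow for small shifts.** Some may be less than one stage, so take roughly 30 ovarioles from each genotype and apply Mann-Whitney tests against the matched driverless groups.
6. **Add another cut site.** Effect size can depend on where Rad21 is cleaved. Your degradation arm will also help with interpretation, because a heterozygous phenotype there argues against interference by TEV fragments.

Support for this comes from transgenic Rad21 in this one tissue, and not every lab sees the same thing. Establish the size of the heterozygous shift for each construct before you describe it in the thesis.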